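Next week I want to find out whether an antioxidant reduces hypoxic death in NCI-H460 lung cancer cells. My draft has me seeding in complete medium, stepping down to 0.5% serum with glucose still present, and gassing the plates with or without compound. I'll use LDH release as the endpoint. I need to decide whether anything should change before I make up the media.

What matters most is that I choose the medium for the cells I actually have, so that the vehicle wells suffer enough injury to reveal protection.

I would hesitate over withdrawing serum if these were SK-N-SH neuroblastoma cells. With glucose available, they can escape most hypoxic damage once serum is gone. Labs don't all see the same thing, so for that line I would default to 10% and compare it with serum-free medium in a pilot.

Mine, though, are NCI-H460. In this non-neuronal tumour line, lowering serum to the 0.5–1% range increases hypoxic death. The reason the lines differ is unknown, but my choice doesn't depend on it. The step-down already favours the injury I want to measure.

I'll check that injury through my normal controls: equally seeded normoxic plates in the same medium, with a cell-free blank and a lysis maximum for each condition. Then I'll compare the release above normoxia between antioxidant and vehicle. The draft stands, and I'm making up the medium with 0.5% serum.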